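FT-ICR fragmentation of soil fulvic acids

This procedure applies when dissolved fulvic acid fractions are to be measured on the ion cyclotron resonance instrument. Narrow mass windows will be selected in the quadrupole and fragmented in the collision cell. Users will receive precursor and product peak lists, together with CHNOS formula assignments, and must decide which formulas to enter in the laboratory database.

1. Match precursor-product differences against losses including P, Cl and F before filtering by formula, because filtering removes contradictions. On Orbitraps, some terrestrial organic matter precursors, especially CHOS, match such losses. Evidence is slim and the effect isn't established for FT-ICR, so check your spectra.
2. Confirm any new element independently, because a conflict could mean overlapping ions, misassignment or mere chance.
3. Enter each formula with its outcome, so that others can judge it. Keep agreeing formulas, call sparse matches inconclusive, and mark formulas with recurring conflicts as uncertain.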